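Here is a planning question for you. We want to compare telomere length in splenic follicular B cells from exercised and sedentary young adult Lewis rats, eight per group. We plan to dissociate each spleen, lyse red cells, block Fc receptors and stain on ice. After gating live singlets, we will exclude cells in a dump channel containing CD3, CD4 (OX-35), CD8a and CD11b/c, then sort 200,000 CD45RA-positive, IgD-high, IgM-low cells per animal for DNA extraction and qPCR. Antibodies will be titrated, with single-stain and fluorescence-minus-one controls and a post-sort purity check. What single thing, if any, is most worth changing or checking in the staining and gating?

I need to know whether anything here removes follicular B cells or lets another population through. I start with the dump channel. Rat CD4 is present on monocytes and macrophages as well as T cells, and CD8a is on many NK cells, but I want all of those gone. Follicular B cells should lack both. CD11b/c may remove a few atypical B cells, which also suits the aim. CD45RA would be a poor lineage marker in humans, but the usual rat reagent, OX-33, recognises a B-cell-restricted form. Adding IgD-high and IgM-low should exclude most marginal zone and immature transitional cells.

Next I consider what the staining does to the cells. Antibodies against IgM and IgD can cross-link the B-cell receptor, but ice suppresses signalling and internalisation, and a few hours of handling allows no division-related telomere change. Brief red-cell lysis may cost some yield, and dead cells are gated out. A DNA-binding viability dye should barely enter the cells I keep, while antibodies and fluorophores are removed during extraction.

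The Fc block is unspecified. Rat serum would supply soluble IgM that competes for the anti-IgM antibody, making bright cells look dim. However, the usual anti-CD32 reagent has no such effect, and even with serum the IgD-high requirement would still exclude most marginal zone cells. Titration and the visible IgM-bright population would also expose a serious loss of staining, so I see no reason to redesign around that possibility.

Finally, 200,000 cells at roughly 6 pg each contain about 1.2 µg of DNA, ample for replicate qPCR even with substantial losses. Spillover and sorting errors are already covered by the controls and purity check.

I find no appreciable risk in the staining or gating that the plan leaves unaddressed, and I would go ahead as written.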